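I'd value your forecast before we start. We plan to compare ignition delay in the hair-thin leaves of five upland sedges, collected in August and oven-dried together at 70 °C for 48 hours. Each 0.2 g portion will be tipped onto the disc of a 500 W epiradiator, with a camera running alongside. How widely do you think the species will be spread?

Most people would worry that wetter habitats will give slower leaves, but your drying removes that difference in water content.

I'm more concerned about pairing a very responsive sample with a very strong stimulus. As the stimulus increases, response times shrink until they are lost in the moment of loading. Samples that would separate under milder conditions then become indistinguishable.

Your leaves have hardly any bulk to warm, and they will be touching the heat source. I suspect that all five sedges will cluster near zero, making them seem more alike than they are. Fine grasses can ignite instantly on such a disc, although I can't promise that sedges will.

Settle it by filming a few portions of your finest species. If flame appears as they land, reduce the heating by mounting 2-mm wire mesh about 1 cm over the disc, where a thermocouple should read 370–400 °C. That arrangement gives grasses delays of about 1–4 s, and yours may differ. Adjust the height until the quickest sedge waits well beyond loading time and the slowest still flames, then leave it unchanged throughout.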